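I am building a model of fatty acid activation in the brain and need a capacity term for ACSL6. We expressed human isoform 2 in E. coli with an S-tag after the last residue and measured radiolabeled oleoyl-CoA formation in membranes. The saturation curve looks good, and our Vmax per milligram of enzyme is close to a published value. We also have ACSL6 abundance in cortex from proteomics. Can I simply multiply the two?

Remeasure first, because that product could be about tenfold too low. A short C-terminal tag can slow ACSL6 considerably without spoiling its saturation curve, probably by hindering closure of the small C-terminal domain. The published match offers no comfort if that enzyme was tagged at the same end.

1. Build a construct encoding a start codon, His6, a short linker and full-length ACSL6, with a stop immediately after the final native residue.
2. Express it, your present construct, untagged ACSL6 and empty vector in separate cultures.
3. Measure enzyme content with a single anti-ACSL6 antibody, summing the bands near 70 and 140 kDa.
4. Repeat the oleate series with about 0.1 mM Triton X-100, ATP optimized within 1–20 mM, and less than 20% conversion.
5. Calculate (sample rate − empty-vector rate) / ACSL6 amount, and fit Vmax and Km.

Use the N-terminally tagged parameters in your model only if they match the untagged ones. Otherwise, use the untagged values. Do not just multiply your old Vmax by ten. The evidence is narrow and other groups' findings are mixed, so let your own comparison establish the loss.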